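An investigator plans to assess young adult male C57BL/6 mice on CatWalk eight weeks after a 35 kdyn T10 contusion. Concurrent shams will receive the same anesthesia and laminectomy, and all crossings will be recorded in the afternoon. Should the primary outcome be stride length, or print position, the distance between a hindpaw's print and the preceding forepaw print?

One might worry that surgery itself alters walking, but the operated shams account for that. There remains the reliance on one inbred background to represent normal function. Established stocks can have faults of their own that occupy a measure before any treatment is given. Uninjured A/J mice, for instance, already misplace their paws and step irregularly, which probably conceals mild contusion and makes girdle and four-paw support the better outcomes for them.

Concealment of that kind requires paw placement to be abnormal beforehand. These animals are C57BL/6, which lack the A/J abnormality, and their print position increases after this injury. Stride length, by contrast, tends to miss so mild a lesion.

The investigator should therefore use print position in the ordinary way, averaging at least three uninterrupted crossings per mouse and comparing injured animals with the shams by a two-sided test.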